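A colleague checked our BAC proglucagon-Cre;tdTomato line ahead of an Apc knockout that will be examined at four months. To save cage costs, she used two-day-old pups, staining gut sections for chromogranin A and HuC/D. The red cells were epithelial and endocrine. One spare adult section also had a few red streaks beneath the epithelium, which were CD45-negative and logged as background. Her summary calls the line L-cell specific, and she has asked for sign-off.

I would hold the sign-off, because those streaks may be her most important observation. Besides L cells, this Cre labels mesenchymal cells of the villus core that lack the hormone. Endocrine, neuronal and leukocyte stains all leave them unidentified. They are essentially undetectable in newborns and form clusters by about weaning, so clean pups offer no reassurance. They also seem able to drive polyp growth after tumour suppressor loss, though whether that extends to Apc needs testing.

She should start again with four-month-old reporter mice and replace the panel with GLP-1, vimentin and α-smooth muscle actin. Both stromal markers are needed because the population stains unevenly, and S100A4 misses it. GLP-1 also distinguishes L cells from other chromogranin-positive cells.

The biggest change is to tally the lamina propria in its own right, separately from the epithelium. She should include proximal duodenum and inspect long runs of villi for elongated cells and strands resembling lacteals, as a few fields can fall between clusters. Confocal stacks will separate superimposed cells. A minority of true L cells are vimentin-positive, so each call must combine site, outline and GLP-1 signal.

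For every mouse and segment, she then counts cells positive for both tdTomato and GLP-1. Dividing by total GLP-1 cells gives coverage. Dividing by total tdTomato cells, streaks included, gives specificity. She should also state what fraction of villi have labelled cores, since there is no dependable figure to borrow.

If the stromal signal holds up, she should assay Apc expression and floxed-allele recombination in isolated epithelium and isolated stroma, because a whole-gut PCR band could come from either. The knockouts should carry the reporter too, in case deletion enlarges this population. With Apc expressed on both sides, any phenotype needs confirming with an epithelium-only Cre before we credit it to L cells.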